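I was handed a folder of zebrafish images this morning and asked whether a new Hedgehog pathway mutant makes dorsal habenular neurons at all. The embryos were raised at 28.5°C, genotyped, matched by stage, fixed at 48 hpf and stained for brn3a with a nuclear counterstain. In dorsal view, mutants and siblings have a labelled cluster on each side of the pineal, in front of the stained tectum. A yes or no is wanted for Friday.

The obvious first move is to look for the two clusters in each embryo and call them habenulae. Is there any reason I shouldn't?

I know that reading goes wrong with cxcr4b at around 28 hpf. Pineal projection neurons then make a convincing pair of patches while the habenulae have hardly begun expressing, so an embryo lacking progenitors can pass as normal. With such images I would be asking for a 36 hpf batch and a later neuronal marker.

These, though, are brn3a at 48 hpf, which is the very confirmation I would have requested. It marks post-mitotic habenular neurons, and the siblings show that expression is well established. The clusters flank the pineal and sit ahead of the tectum, so their identity is clear.

I'll score them the ordinary way, then. I'll hide the genotypes, mark left and right as present or absent, and tabulate. No new staining is needed. Provided the tally agrees with my first look, Friday's answer is yes, the mutant makes dorsal habenular neurons.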